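A droplet of grey mould spores sits on a detached tomato leaf. Even if the fungus lacks genes for neutralising oxidants, it can make a nearly normal lesion. On attached leaves of other plants, the handicap shows. Possibly the tomato puts up less of a fight, though that's untested.

Now take Aspergillus niger. Mutants that can't build its hard resting bodies look normal on routine plates, where the parent builds essentially none either. Detergent in malt agar separates them, for unknown reasons. The shared pattern is that something seems irrelevant until the right challenge arrives.

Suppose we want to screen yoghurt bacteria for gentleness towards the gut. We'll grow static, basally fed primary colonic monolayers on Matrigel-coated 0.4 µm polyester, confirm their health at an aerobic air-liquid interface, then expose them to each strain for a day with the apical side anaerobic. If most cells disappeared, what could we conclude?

You might say that the strains are harmful, because the cultures were fine beforehand. But that health check was our tomato leaf, our routine plate. It never tested whether the support was adequate under stress. On this membrane, anoxia alone produces damaged patches, and even probiotics can strip the sheet. We would be discarding useful strains.

Here we need to repair the hidden weakness, and the fungi can't tell us how. Opening the pores to 8 µm isn't enough, as the cells won't become confluent. Add a collagen I film about 5 µm thick to that membrane. Anchor it using plasma, aminosilane and glutaraldehyde, dry it at 40 °C for at least five hours, rinse, and put the Matrigel on top. Then check coverage through the whole exposure, with anaerobic, bacteria-free controls, before judging any strain.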